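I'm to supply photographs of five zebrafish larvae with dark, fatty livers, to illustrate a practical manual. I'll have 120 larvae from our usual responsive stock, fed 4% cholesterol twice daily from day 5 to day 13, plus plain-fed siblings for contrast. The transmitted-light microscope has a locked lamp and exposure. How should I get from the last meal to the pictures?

Drifting illumination could fake a dark liver, but the locked settings take care of that.

More interesting is that I could be looking at these animals in just one undemanding state, and a test that omits a relevant pressure can hide real differences. Calcium sensors that seem alike in plain buffer can differ greatly once they face a cell's magnesium. Likewise, fed larvae conceal roughly a third of the responders that a 48-hour fast would reveal.

That would spoil an estimate of frequency, but I need only five examples. Even with a third hidden, I should have dozens to choose from, and the overlooked ones change nothing in the manual. I'll anesthetize the larvae on day 13 without fasting, pick five plainly dark livers, and photograph them beside controls.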